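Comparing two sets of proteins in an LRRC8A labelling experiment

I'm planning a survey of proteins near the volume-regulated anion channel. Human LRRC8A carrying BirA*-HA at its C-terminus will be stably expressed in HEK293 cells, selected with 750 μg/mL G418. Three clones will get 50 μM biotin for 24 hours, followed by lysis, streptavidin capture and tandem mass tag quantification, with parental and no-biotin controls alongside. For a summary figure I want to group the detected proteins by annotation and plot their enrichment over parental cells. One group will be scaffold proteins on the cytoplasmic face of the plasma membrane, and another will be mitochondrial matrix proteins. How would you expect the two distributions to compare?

The C-terminus of LRRC8A faces the cytosol, where BirA* releases reactive biotinyl-AMP that labels proteins within roughly 10 nm. Membrane scaffolds are accessible, whereas matrix proteins lie behind two membranes and are exposed only briefly before import.

The bulky tag could impair trafficking or gating. However, LRRC8A generally tolerates C-terminal fluorescent proteins of similar size, and labelling does not require conduction. Partial retention in the endoplasmic reticulum would weaken scaffold labelling but leave the ligase facing the cytosol. Erasing the contrast would take nearly complete retention, which is unlikely.

Streptavidin also captures naturally biotinylated matrix enzymes, including pyruvate, propionyl-CoA and methylcrotonyl-CoA carboxylases. These will give strong signals, but parental cells contain them too, so they largely cancel in the ratio. Added biotin or G418 selection could shift their recovery modestly, probably much less than the severalfold enrichment of true neighbours.

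The scaffold distribution should therefore sit higher and be broader, with an upper tail of proteins close to the channel and other members near background. Matrix proteins should cluster around a ratio of one, or zero on a log scale, provided normalisation preserves the shared background. Equalising total signal across channels could push them below one without changing the order.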